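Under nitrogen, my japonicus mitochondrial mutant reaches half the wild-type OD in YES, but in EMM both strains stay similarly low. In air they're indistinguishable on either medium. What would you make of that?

My best guess is that the mutant has a real anaerobic defect, and EMM hides it by limiting both strains. Wild-type japonicus can grow well anaerobically in EMM at 37 °C, but results vary between labs for unknown reasons, so check it in your setup first.

Inoculate washed cells from anaerobic precultures in each medium at OD 0.05, since lipids made in air can support a few divisions. Follow growth at your usual temperature for 48 hours to separate a long lag from slow growth or low yield. Compare EMM and YES with a defined alternative: YNB without amino acids, plus 2% glucose, 14.7 mM potassium hydrogen phthalate, 15.5 mM Na2HPO4, 93.75 mg/l adenine and 75 mg/l each of uracil, histidine and leucine, even for prototrophs. Include EMM with 0.1% yeast extract, and another set with casamino acids. If the wild type recovers and the gap appears, masking is the likely explanation. If none helps, try fresh medium and gentler sparging, which strips less CO2.

As for the defect, japonicus barely relies on respiration, so I'd look at other mitochondrial jobs, such as redox balancing, amino acid synthesis or maintaining membrane potential.

The main alternative is that the wild type exploits something in YES, or traces of oxygen, that the mutant can't. Use an oxygen indicator, degas the media equally, and try 10 mg/l ergosterol with 420 mg/l Tween 80. The wild type needs neither, so rescue would point towards the mutant's lipid supply.

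Before building on the twofold difference, check it by cell counts, since clumping or altered cell shape can shift OD, and confirm it with an independent isolate or complementation. If EMM stays poor, characterise the phenotype in YES or the YNB medium.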